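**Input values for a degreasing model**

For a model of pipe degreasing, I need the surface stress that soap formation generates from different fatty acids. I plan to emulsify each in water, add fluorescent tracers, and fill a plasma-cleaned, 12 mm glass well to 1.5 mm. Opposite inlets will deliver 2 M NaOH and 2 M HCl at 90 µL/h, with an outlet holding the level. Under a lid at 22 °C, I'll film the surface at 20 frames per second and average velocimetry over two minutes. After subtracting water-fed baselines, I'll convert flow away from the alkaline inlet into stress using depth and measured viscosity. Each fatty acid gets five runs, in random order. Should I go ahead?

The conversion assumes that the flow left after subtraction is driven by surface stress, so we should ask what else moves this liquid. Pumping is a small contribution: 90 µL/h across a section of about 18 mm² gives roughly a micrometre per second, and the water baseline captures it. The lid limits evaporation and draughts. Neutralisation releases only a few milliwatts at this feed rate, so thermal flow is probably secondary.

Density is more troubling. The alkali is roughly 8% denser than water and the acid roughly 3% denser, whereas water feeds create almost no contrast. The alkali will sink and spread along the floor, drawing surface liquid back towards its inlet. For a shallow layer, the surface speed is roughly the density difference times gravity times depth cubed, divided by about fifty times the viscosity times the length. Even a diluted contrast of 1% across this well gives around half a millimetre per second, equivalent to a stress of roughly a millipascal.

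That circulation would probably oppose the soap-driven flow near the alkaline inlet, and it would survive our subtraction. It might be negligible beside a vigorous soap flow, but sustained stresses can be small once soap covers the surface. Nor can we assume it is a common offset, because different fatty acids form films that resist surface motion differently. Feeding acid and alkali into plain water would miss that effect too.

Before collecting model inputs, I would make one change: replace the water baselines with runs in which each emulsion receives neutral salt solutions matched in density to the two feeds. Salt can itself disturb the emulsion and will not reproduce the reaction exactly, so we should trust the corrected stress only where this background is small beside the signal. I am confident that buoyant flow will occur, and think there is a substantial risk that the present plan understates the stresses or misranks the fatty acids.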